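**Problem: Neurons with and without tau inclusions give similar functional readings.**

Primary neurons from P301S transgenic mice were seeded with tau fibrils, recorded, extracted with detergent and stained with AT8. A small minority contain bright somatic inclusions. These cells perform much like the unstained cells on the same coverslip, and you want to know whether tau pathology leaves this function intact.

Both groups may be affected, because extraction can hide widespread seed-induced staining. Compare the neighbours' function with that of unseeded P301S cultures.

Next, pilot AT8 on seeded and unseeded cultures, fixing without detergent and permeabilising afterwards. If staining separates them, classify recorded cells that way, scoring diffuse or punctate signal above the unseeded baseline as early pathology. If both stain strongly, as can happen with viral overexpression, omit that class and identify inclusions by MC1, pFTAA or extraction. Evidence is limited and labs' results differ, so verify staining and function locally.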